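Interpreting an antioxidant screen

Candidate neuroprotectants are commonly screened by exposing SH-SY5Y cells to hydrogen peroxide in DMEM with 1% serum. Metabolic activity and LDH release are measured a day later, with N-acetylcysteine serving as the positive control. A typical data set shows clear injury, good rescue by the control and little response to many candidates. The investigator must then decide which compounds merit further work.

Retest negative compounds in Neurobasal-based medium before discarding them or introducing pretreatment. Conventional low-serum DMEM can obscure substantial protection, and N-acetylcysteine gives no sign of this because it remains active in either medium.

One day before treatment, place differentiated cells in phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum. Maintain a DMEM arm alongside. Establish compound toxicity and peroxide dose separately in each, including doses that produce equal injury, as Neurobasal cultures may suffer about double the loss. Apply closely spaced candidate concentrations with peroxide for 24 hours. Include 1 mM N-acetylcysteine and, as a medium-sensitive reference, 5 µM carnosic acid.

Measure WST-1 and LDH with cell-free controls. For each medium, express protection as 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone), with confidence intervals, and then test the compound-by-medium interaction.

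This advice has a narrow basis, a single responsive compound, and the mechanism is unresolved. Confirm that the reference works locally, and restrict conclusions to the cells, medium and insult examined.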